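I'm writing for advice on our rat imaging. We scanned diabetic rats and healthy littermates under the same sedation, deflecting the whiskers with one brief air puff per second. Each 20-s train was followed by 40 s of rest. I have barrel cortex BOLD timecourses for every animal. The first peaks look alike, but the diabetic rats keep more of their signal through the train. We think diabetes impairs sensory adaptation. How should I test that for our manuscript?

Look first at what happens after the puffs stop. Each puff can evoke a rise followed by an undershoot, and successive undershoots drag down the plateau while mostly sparing the first peak. If diabetes weakens the undershoot, perhaps through its effects on vessels, you could get your pattern with unchanged adaptation. Normalizing to the peak would not help.

Start by converting each trace to percent change from the 4 s preceding the train, making sure it has settled by then.

Next, take three averages per rat: the transient, the plateau, and the post-train offset. Human starting values are 4–6, 12–20, and 26–30 s from onset. Rat responses are usually faster, so adjust these on the average of all animals, keeping the first window ahead of the sag. Estimate group differences and confidence intervals for each, and for plateau minus transient.

Then comes the check that matters most. Wherever offsets might differ, compare plateaus between diabetic and healthy rats matched on offset amplitude. Support this with plateau ~ group + transient + offset. If the groups' offsets barely overlap, neither analysis can reliably separate the explanations.

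Finally, build a model that never adapts. Use an event of +1 for one second and −0.20 for three, convolved with a single-gamma filter and then your puff train. Move the filter's usual 5-s peak earlier to suit your rats. Change only the negative amplitude to mimic each group's offset, and see whether the plateaus separate. This is qualitative, as other parameters could fit too.

Impaired adaptation gains support if the gap remains with comparable transients and offsets. Shallower diabetic offsets leave accumulation as an explanation, and differing transients raise the question of gain. Diabetes could alter both adaptation and undershoot, in which case adjustment may hide a real effect. Evidence for this approach is thin, so show the full curves with both adjusted and unadjusted results.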